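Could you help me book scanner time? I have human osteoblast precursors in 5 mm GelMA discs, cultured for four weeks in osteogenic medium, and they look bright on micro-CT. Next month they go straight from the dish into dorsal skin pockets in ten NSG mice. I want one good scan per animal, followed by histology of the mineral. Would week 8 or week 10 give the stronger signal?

Mineral grown in a cell-laden gel can be resorbed under mouse skin unless an osteoinductive factor such as BMP-2 is supplied. Your discs have none, so both dates could leave you scanning nothing, however bright the discs are today. Scan at weeks 1, 2 and 3, and collect tissue by week 3. Expect little or no mineral from about week 5. If you need a late endpoint, add BMP-2 at implantation. The evidence for this timing is thin, so check it by scanning a few pilot mice weekly through week 5.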